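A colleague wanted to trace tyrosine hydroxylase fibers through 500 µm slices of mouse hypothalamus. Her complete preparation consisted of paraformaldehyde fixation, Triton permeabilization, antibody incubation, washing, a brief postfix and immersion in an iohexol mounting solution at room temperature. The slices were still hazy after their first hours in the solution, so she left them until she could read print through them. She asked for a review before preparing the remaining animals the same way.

Her endpoint is reasonable. Judging by transparency becomes risky when thick, acrylamide-embedded brain sections are delipidated in warm SDS before immunostaining. At 200 mM and 37°C, one to two days generally gives the best labeling, and a third can reduce its reach, probably by harming epitopes. That pattern has not appeared in every laboratory, so anyone adopting SDS should check it with depth profiles for their own antibodies.

These slices never encounter SDS. They become transparent because iohexol diffuses in and reduces refractive index differences, and by then the antibodies are already bound and fixed in place. Waiting for the haze to disappear simply lets the medium equilibrate. Cutting that wait short would leave more scattering and make deep fibers harder to follow.

She should carry on, keeping the slices dark and covered against evaporation, and imaging them in the same solution with a suitable objective. As with any thick immunostain, she should inspect a side view for labeling through the middle before tracing. No series of clearing times is needed.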